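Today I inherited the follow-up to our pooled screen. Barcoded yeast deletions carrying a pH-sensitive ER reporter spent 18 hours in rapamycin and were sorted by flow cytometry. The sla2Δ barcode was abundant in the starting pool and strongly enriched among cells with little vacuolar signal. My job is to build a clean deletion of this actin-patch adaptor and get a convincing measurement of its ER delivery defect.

Why was it abundant? Losing Sla2 should cripple growth, so I suspect a suppressor. My remake will probably die overnight, and dead cells confound a cytometer's delivery signal too.

That is unproven, so I'll compare fresh and library nulls for heat sensitivity and survival during treatment. Meanwhile, I'll build a degron, try 250 µM auxin for 90 minutes, and confirm depletion before adding rapamycin. I also need an earlier readout, so I'll image the percentage of Atg11 puncta with Atg40 at zero and three hours, alongside vehicle and no-degron controls. Measuring delivery itself will need milder mutants.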